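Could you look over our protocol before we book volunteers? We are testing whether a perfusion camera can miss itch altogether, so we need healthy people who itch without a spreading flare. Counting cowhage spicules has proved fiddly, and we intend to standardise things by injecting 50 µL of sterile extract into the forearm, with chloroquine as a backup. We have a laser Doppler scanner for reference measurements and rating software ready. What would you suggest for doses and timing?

Change the agents first. Moving cowhage from spicules to a syringe loses the property you want: expect a flare about ten times larger, and more pain. Injection seems to reach deep mechano-insensitive C-fibres, which drive the axon reflex. Injected chloroquine also flares, with little itch.

Use β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, made up in synthetic interstitial fluid at pH 7.4. Don't be put off by BAM8-22's action on mast cells, since at this strength any redness usually stays local. Don't take concentrations from spicule protocols, which are far higher.

Keep your 50 µL, add vehicle and histamine, and use separate sites with gaps of at least 10 minutes. Scan beforehand and at 1.5 and 3.5 minutes, and collect itch and pain scores every 10 seconds for 6 minutes. Convert pixels above baseline noise to area, keep the larger result, and check a cutoff near 1 cm² against your controls. The supporting data are modest and people vary, so run a pilot and review anyone who flares or barely itches.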